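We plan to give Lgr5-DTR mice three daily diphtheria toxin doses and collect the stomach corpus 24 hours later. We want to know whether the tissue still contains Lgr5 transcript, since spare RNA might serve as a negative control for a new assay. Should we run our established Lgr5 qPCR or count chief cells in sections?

You would be measuring an identity marker in disturbed tissue, which misleads when signal from unexpected cells is assigned to the usual ones. In RB1-deficient retinal organoids, for instance, cone precursors carry other neurons' markers and inflate their counts.

Likewise, Lgr5 can stay level after chief cells die, probably because survivors raise it. Reports are mixed, so anyone verifying ablation should check it against intrinsic factor (GIF) staining.

Your question, though, concerns the transcript itself. RNA containing it is a poor negative control whichever cells made it, and a cell count can't tell you that. Run the qPCR with your ordinary controls, and use the RNA only if Lgr5 is undetectable.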